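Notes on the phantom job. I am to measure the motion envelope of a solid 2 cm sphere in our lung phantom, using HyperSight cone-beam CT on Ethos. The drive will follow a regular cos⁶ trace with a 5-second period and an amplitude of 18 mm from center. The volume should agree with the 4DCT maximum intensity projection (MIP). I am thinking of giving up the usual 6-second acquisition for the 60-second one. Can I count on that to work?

A scan lasting about one breath can under-represent positions that the target only visits briefly. With my large, exhale-weighted motion, the 6-second envelope collapses to little more than the sphere, and I could miss about two-thirds of the volume.

So yes, the longer scan will do this job. On this setup it closely recovers the MIP volume for regular motion up to 20 mm, which covers my 18 mm. I will acquire for 60 seconds, compare the contour with the MIP, and never trim the internal target volume on a fast image alone.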